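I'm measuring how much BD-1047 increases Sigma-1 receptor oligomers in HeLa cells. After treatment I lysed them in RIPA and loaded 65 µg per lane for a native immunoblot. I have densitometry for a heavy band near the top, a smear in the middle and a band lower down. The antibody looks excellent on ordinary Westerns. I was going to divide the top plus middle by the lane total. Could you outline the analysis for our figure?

Leave the top band out of both numerator and denominator. With that much RIPA lysate it is probably background, even though your ordinary Westerns are clean, because an antibody meets different epitopes and complexes on a native gel. Including it raises the apparent baseline and shrinks the drug's effect.

First, blot knockout and parental cells side by side under your native conditions. Only regions lost in the knockout count as receptor. This background has not been widely characterised across cells and antibodies, so your own control decides.

Include lanes at about 25 and 60 µg. Expect less top signal in the lighter lanes, but remember that real bands fade too. Keep the heavier load only if the regions remain distinct.

Next, check that treating intact cells with 2 µM BD-1047 for three hours strengthens the middle smear and weakens the lower band. If everything agrees, call these oligomers (O) and protomers (P), respectively.

Plot O/(O+P) for each vehicle and treated lane, without normalising to a separate Western. Describe it as the oligomer fraction surviving extraction.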